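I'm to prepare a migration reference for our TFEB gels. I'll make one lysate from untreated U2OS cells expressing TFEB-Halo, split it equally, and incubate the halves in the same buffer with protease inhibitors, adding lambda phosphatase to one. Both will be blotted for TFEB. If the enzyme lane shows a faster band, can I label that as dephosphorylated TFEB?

Yes. I'd be wary of a fading phospho-band if these cells were receiving HDPIC or PhosTAC7 to recruit dTAG-PPP2CA, since those bridges lower TFEB-Halo in U2OS cells without shifting it. That job calls for bromoTAG and dTAG with BDPIC, total-target measurement and an inactive enzyme control.

My two tubes, however, start with the same protein from untreated cells, and no bridge is involved. Their only difference is lambda phosphatase, so faster migration means phosphate removal. I'll run them in adjacent lanes and label the lower band dephosphorylated TFEB.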